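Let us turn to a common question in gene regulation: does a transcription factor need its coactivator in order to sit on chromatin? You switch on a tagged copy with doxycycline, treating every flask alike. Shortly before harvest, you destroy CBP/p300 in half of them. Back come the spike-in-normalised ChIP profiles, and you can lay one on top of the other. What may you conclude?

You may conclude little until you have measured the factor itself. Removing CBP/p300, even briefly, can turn a transgene up, and more molecules binding less well can draw the same profile. Your spike-in corrects for sample handling and leaves that surplus untouched. We do not know how widespread the effect is, so blot nuclei from both conditions on your actual schedule. Where the amounts differ, adjust doxycycline in the treated flasks until they agree, and repeat the ChIP. Only with equal protein and confirmed depletion do overlapping profiles argue for independence.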